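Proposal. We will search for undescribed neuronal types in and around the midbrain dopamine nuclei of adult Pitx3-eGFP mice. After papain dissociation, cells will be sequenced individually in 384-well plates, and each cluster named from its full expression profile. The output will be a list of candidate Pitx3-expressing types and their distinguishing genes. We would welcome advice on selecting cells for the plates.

Review. The natural choice is GFP alone, and I considered whether that asks too much of one marker, since unrelated cells sharing a label can be mistaken for a single population. Pitx3 does mark transporter-poor neurons, about half non-dopaminergic, which isolation can enrich from roughly a tenth to over half. A pooled dopamine reference would consequently need another identity criterion and a tissue comparison.

That harm depends on merging cells or treating their recovery as abundance. You will do neither. Each cell keeps its own profile, and a non-dopaminergic cluster is a legitimate finding. Use the ordinary gates for scatter, singlets and viability, and deposit one GFP-positive cell per well.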